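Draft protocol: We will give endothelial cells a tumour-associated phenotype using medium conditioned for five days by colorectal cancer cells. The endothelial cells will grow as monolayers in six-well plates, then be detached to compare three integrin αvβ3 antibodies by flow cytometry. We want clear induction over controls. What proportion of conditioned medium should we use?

Comments: Seeking a strong response raises the question of overshoot, which matters when growth must produce an orderly structure. Concentrated mineral solutions, for example, can coat tooth enamel with disordered crystals instead of rebuilding it. Likewise, half or more conditioned medium distorts self-assembled vessels until they perfuse unreliably. Your cells, however, grow flat and are read in suspension. There is no network to lose, so the customary equal-parts recipe is reasonable.

1. Clear the conditioned medium of debris and mix it 1:1 with fresh endothelial medium.
2. Feed control wells the same mixture made with cell-free medium.
3. Harvest, stain and compare the antibodies as planned.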